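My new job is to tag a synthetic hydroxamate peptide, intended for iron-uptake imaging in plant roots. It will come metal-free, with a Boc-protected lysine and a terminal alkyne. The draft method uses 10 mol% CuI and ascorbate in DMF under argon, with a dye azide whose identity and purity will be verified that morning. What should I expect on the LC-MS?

A degraded azide would be most people's first concern, but ours will be freshly verified. I keep returning to the ratio of a chelating substrate to a catalytic metal. Wherever the chelator is in excess, the metal risks ending up bound and idle.

The hydroxamates meant for iron can also bind copper, and masking a lysine does nothing to them. I suspect I'll see mostly starting peptide, which could get a usable alkyne written off.

Even Boc-protected caspofungin can give no ligand-free click product, probably because its other groups sequester copper, and 2,2′-bipyridine can restore coupling. That isn't every lab's experience, and bipyridine may not compete well here, so I must check. My first trial will contain 0.2 equivalents each of premixed CuI and bipyridine, with 0.4 of ascorbate, all provisional amounts. If there's no product at two hours, I'll test whether the peptide suppresses a simple alkyne's coupling. If it does, I'll try more complex, or THPTA.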